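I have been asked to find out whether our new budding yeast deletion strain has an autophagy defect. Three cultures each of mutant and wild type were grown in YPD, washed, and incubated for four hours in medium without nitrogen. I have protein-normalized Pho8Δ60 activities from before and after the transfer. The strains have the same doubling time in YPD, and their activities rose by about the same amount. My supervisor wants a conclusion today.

Could growth be hiding a difference? That happens in fed, rapidly dividing cells, which dilute activated Pho8Δ60 so quickly that constitutive autophagy can look like baseline. There I would arrest division with hydroxyurea before trusting a negative. These cells, however, spent the measurement period without nitrogen, so they barely divided and the activated enzyme accumulated. No arrest is needed. I will subtract each culture's starting activity, compare the increases with a confidence interval, and report no detectable defect in starvation-induced bulk autophagy.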